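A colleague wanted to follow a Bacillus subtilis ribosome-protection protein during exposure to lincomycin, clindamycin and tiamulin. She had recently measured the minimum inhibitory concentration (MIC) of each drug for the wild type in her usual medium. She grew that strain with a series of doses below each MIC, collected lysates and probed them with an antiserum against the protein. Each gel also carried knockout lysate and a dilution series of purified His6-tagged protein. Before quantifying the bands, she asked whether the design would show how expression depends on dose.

An MIC describes one strain facing one drug, so it is a sound basis for dosing when the experiment uses that same pair. Trouble arises when the cells depend on a tagged resistance protein but the doses come from their untagged parent. A tag can leave protection against one drug untouched and reduce it severalfold against a close analogue. In that case, parent, tagged strain and knockout need comparing on every drug, and doses must follow the tagged strain's MICs.

Here the cultures are wild type, and the antiserum detects their native protein. The only tagged material is the purified standard, which never has to protect a cell. She also has an MIC for each of her three drugs. There is no tag cost to measure, and she can finish in the ordinary way.

1. Express each dose both as a concentration and as a fraction of the wild-type MIC for that drug.

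2. Identify the correct band by its size and its absence from the knockout lane. The standard may run slightly higher because of its extra residues.

3. Use the standard dilutions to establish the linear range of each blot, and reload any samples that fall outside it.

4. Subtract background and normalise each band to the total protein in its lane. Divide by the untreated value to obtain fold induction. If the untreated band is undetectable, report amounts relative to the standard instead.

5. Read each dose series alongside the growth of the cultures. These drugs inhibit translation, so the signal may fall at doses that slow growth, and the best dose for induction may differ between drugs.

6. Repeat with independent cultures and report the spread.

Her design answers her question, and she should go ahead and quantify the bands.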